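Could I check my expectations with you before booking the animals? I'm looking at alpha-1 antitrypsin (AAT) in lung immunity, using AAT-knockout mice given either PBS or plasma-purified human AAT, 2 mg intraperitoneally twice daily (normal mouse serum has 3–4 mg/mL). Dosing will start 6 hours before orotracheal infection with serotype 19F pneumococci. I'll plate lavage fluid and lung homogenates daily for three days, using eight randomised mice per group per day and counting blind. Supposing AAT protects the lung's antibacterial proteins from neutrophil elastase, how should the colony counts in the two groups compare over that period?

Your prediction depends first on getting enough inhibitor into the lung. A mouse has roughly 1 mL of plasma and several millilitres of extracellular fluid, so a single 2 mg dose will not restore 3–4 mg/mL. Repeated doses should accumulate, however, plausibly to around 1 mg/mL or more as a rough estimate. That is above the approximately 0.6 mg/mL conventionally considered protective in people, and inflammation increases the passage of plasma proteins into the airspaces. Human AAT also inhibits mouse elastase. Replacement would have to be much poorer than this to erase the contrast with animals that have none.

The preparation could also affect the bacteria directly, as a nutrient or through something carried over from plasma. To explain a substantial difference, it would need to change pneumococcal growth appreciably at the concentrations reaching the lung. AAT is not an established antipneumococcal agent, it is being given at a distant site, and it adds little nutrient to an exudate already rich in protein. I think that is unlikely, and a growth curve with your batch would be an easy check.

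The timing follows from the mechanism. Elastase becomes abundant only after neutrophils arrive, and the loss of antibacterial proteins then needs time to translate into different bacterial numbers. Early handling of the inoculum should therefore be much the same in both groups.

On your supposition, expect similar or only slightly different counts on day 1, followed by lower counts in AAT-treated mice on day 2 and most clearly on day 3. Lavage and homogenates should move in the same direction. Treated mice should contain or begin clearing the infection, while PBS-treated knockouts clear it more slowly or allow outgrowth, depending on the inoculum. A gap of around tenfold is plausible, although that is only a rough guess. The design is suitable for testing this as planned.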